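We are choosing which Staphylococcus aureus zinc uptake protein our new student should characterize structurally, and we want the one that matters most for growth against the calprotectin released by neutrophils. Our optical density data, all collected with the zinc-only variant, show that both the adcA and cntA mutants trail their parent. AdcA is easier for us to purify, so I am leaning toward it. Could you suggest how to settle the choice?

Postpone the choice until you have ranked the mutants against wild-type calprotectin. Your variant spares manganese and iron, which probably hinder Cnt's metallophore in gathering zinc, so AdcA's apparent importance may vanish with the protein that neutrophils actually release.

Grow the parent and both mutants over a range of wild-type doses in one medium without excess manganese. Compare 1 − R(mutant)/R(parent), where R is blank-subtracted density with protein divided by that without. Choose the protein whose loss costs more. I would expect CntA, but evidence across strains is thin, so let your measurement decide.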